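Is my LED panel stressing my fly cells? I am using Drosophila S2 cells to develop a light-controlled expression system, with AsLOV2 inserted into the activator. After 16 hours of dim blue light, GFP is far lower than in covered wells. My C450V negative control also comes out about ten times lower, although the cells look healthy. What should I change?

Such readings can arise because C450V still signals without its flavin adduct, and reporter differences build for hours. Overnight, both it and the lit mimic I532E/A536E can switch tenfold or more. Try Q513L, which disrupts the downstream relay, as your dark control. Compare it with the parent and an insert-free activator, lit and covered, under your usual exposure. Look for (dark − background)/(light − background) near one, with parent-like dark brightness. A steady insert-free activator argues against lamp stress. Experience differs between labs, so confirm this in your S2 cells.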